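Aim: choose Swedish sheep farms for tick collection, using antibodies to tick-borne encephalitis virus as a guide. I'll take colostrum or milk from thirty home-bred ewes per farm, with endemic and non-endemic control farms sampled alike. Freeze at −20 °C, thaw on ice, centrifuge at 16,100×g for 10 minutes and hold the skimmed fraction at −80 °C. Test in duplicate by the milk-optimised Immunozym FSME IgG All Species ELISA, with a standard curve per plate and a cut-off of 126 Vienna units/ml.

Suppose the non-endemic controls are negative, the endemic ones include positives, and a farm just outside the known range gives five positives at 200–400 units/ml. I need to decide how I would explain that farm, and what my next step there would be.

Your ELISA responds to IgG retained on a well coated with viral antigen, so the question is what could give that signal if the virus were absent from this farm. Milk components could stick nonspecifically, particularly in colostrum, which is very rich in IgG. To explain your result, though, background would have to reach roughly 1.6 to 3.2 times the cut-off in five ewes while sparing the non-endemic controls. With skimmed samples, a milk-optimised assay and controls sampled alike, that is unlikely. You would expect such an artefact to turn up on the control farms too.

Antibodies to a related flavivirus would also bind, and your controls cannot exclude a local one. Louping ill virus is the obvious candidate in sheep, since it is closely related and occurs in Norway. For a Swedish farm bordering the known range of tick-borne encephalitis, however, it is a much less likely explanation, unless there is a history of neurological disease in the flock or relevant imports.

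Finally, antibodies record exposure without saying where or when it happened. Using home-bred ewes removes the main problem of animals arriving already seropositive, and their own maternal antibodies will be long gone. They could still have spent a summer on distant pasture, which the farmer can readily tell you.

I would explain the farm as a probable, previously unrecognised focus of tick-borne encephalitis virus and put it on the collection list. Five positives in thirty is credible for a virus that circulates in small patches. Establish where those ewes grazed, then flag those pastures, especially woodland edges and scrub, and test pooled ticks by RT-PCR. Alongside that, confirm the five by neutralisation testing on serum, including louping ill virus if the history suggests it. Aim for many hundreds of ticks or more, because prevalence is often around one percent or less, and a small negative collection would not overturn the serology.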